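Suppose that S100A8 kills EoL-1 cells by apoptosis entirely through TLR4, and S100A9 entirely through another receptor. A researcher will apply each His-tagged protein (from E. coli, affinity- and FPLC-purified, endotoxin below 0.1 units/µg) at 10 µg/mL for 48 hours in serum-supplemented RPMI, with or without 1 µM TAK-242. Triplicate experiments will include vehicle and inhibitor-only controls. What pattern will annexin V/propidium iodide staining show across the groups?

The expected pattern is that both proteins cause apoptosis, and TAK-242, which blocks TLR4 signalling, protects only against S100A8.

Because the proteins come from E. coli, residual endotoxin could add a TLR4 stimulus of its own. However, 10 µg/mL of protein brings in less than 1 unit/mL, or roughly 0.1 ng/mL of lipopolysaccharide at most. Such traces can induce cytokines in very sensitive monocytes, but they are unlikely to kill an appreciable fraction of EoL-1 cells. To blur the comparison, they would have to cause enough death for TAK-242 to visibly rescue the S100A9 cultures, which is implausible at this dose.

The expected pattern therefore holds. Vehicle and inhibitor-only cultures should be mostly negative for both stains. Either protein alone will increase the early apoptotic (annexin V-positive, propidium iodide-negative) and late apoptotic (double-positive) populations. With TAK-242, the S100A8 cultures will return to near control levels, while the S100A9 cultures will remain about as apoptotic as with S100A9 alone.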